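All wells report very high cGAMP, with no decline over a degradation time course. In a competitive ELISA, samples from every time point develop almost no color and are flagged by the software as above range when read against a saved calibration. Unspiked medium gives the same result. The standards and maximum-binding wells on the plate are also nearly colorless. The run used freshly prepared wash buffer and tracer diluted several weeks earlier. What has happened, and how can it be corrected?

The assay has failed, most likely because the diluted tracer deteriorated in storage. In a competitive ELISA, less color means more cGAMP, so the saved calibration turns any loss of signal into a high concentration. Maximum-binding wells contain no competing cGAMP and should be strongly colored. Their failure means this plate says nothing about degradation and cannot be rescued by recalculation.

The next suspect is the wash buffer, since azide inhibits HRP and an incorrect dilution can disrupt binding. Remake it from kit concentrate with clean water and the specified detergent. Less likely causes are omitted or inactive antibody and bad substrate.

For a quick check, add a little old and freshly diluted tracer to separate portions of TMB. If only the fresh tracer turns blue promptly, the old dilution is responsible. If neither does, try new TMB, then new tracer stock. If both do, run maximum-binding and nonspecific-binding wells comparing both tracers with suspect and remade wash buffer, because active HRP doesn't guarantee binding. If all remain pale, replace the antibody or kit.

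Once color returns, rerun retained samples with tracer diluted that day and standards on the same plate. Include unspiked medium, which should read near zero, and dilute samples to fall within roughly 20 to 80% of maximum binding. Always check raw control absorbances against the kit's limits before accepting calculated concentrations.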